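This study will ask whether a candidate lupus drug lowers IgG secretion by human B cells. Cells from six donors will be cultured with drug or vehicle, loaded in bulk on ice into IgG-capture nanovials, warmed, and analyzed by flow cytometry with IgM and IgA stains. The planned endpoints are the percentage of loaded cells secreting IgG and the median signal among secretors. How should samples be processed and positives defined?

Both endpoints require control of loading background. In such cultures, nanovials containing IgM-positive cells acquire false IgG signal even on ice, likely from other cells' IgG. Counting it as secretion could distort the drug comparison.

Every sample will therefore receive soluble anti-IgG before contact with nanovials, with 5 µL added to 244,000 cells in 50 µL for a concentration of 25 µg/mL. The unwashed cells will be combined on ice with about 1.4 nanovials per cell, given 1 mL of biotin-free medium, and left still for one hour. Two 1 mL rinses with wash buffer on a strainer will remove free cells and blocker, which could otherwise compete during capture. Nanovials will then rotate in blocker-free medium for 30 minutes at 37 °C and be stained on ice.

Because blocking leaves residual background, the signal on IgM- or IgA-positive cells will be reported for every tube and will define that tube's IgG gate. Both endpoints will be calculated from those gates, and drug will be compared with vehicle within each donor.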